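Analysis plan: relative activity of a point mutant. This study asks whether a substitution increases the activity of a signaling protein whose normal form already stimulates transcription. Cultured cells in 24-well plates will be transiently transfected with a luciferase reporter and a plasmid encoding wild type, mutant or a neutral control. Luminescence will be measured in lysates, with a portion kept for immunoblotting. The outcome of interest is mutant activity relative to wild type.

The primary comparison will use lysates collected about 9 hours after the transfection mix is added, with 100 ng each of effector and reporter per well. A conventional 24-hour endpoint is unsuitable as the sole measurement because overexpression can saturate the response, making variants that differ severalfold look alike.

A supporting 24-hour series will increase effector in twofold steps from about 6 ng to the plateau. Reporter and total DNA will be held constant with neutral plasmid.

Induction is defined as variant signal divided by the time-matched control signal. Relative activity is mutant induction divided by wild-type induction, and it will be reported separately for every time and dose.

A condition qualifies for interpretation when both variants clearly exceed control, remain responsive to additional plasmid or time, and show equal abundance on a matched immunoblot. Agreement at the plateau will not count as equivalence.

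Support for the 9-hour starting point is limited, so a pilot will check it in these cells. Collection will move later if signals are near baseline, or earlier if they have already leveled off.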